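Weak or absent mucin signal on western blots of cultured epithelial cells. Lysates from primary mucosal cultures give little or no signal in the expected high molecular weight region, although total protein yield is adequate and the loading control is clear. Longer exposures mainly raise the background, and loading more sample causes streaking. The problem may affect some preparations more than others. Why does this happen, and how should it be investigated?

The likeliest cause is that mucins barely enter or leave standard polyacrylamide gels, which a small loading control won't reveal. Run reduced samples on 1% SDS agarose and vacuum blot, or try 3 to 8% Tris-acetate with overnight wet transfer in low methanol.

Mucin may also be discarded with washes or the insoluble pellet. Extract in 6 to 8 M urea with DTT, without boiling. Alternatively, reduction can destroy the epitope, or glycans can mask it, requiring another antibody.

To distinguish these, dot blot lysate, solubilized pellet and apical wash, reduced and unreduced, beside a positive control. A positive reduced lysate implicates electrophoresis or transfer, unless only fragments remain. If only the control reacts, suspect poor differentiation, especially if preparations vary. Confirm by immunostaining and qPCR over time against fresh donor cells, and differentiate longer if expression is rising. Conjunctival outgrowths can instead lose MUC5AC mRNA and full-size protein with time while still staining positive.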